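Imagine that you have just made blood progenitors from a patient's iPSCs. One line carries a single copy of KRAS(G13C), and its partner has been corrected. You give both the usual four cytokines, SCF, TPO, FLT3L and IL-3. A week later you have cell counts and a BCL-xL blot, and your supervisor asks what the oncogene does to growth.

Compare SCF plus FLT3L with and without IL-3, beside your full cocktail, before you answer. Start with equal numbers, and divide mutant yield by corrected yield in each medium. Why bother? The winner can change. With just those two cytokines, mutants divide more and die less. Add IL-3, and they finish with fewer cells than their partners. And don't let a strong BCL-xL band overrule your counts, because you made that lysate from survivors. This picture rests on few donors, and not every lab sees it, so test your own lines.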